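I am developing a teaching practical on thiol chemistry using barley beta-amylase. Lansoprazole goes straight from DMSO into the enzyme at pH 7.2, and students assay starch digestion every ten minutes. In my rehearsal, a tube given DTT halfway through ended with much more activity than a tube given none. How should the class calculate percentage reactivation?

Comparing final activities would count prevented damage as reactivation. DTT quenches free drug, so that tube finishes higher even if nothing recovers. Unacidified drugs of this family can form cysteine adducts that DTT cannot cleave, probably through benzimidazole carbon 2.

Have students assay immediately before adding 5 mM DTT and 15 minutes afterward. Correcting for dilution, reactivation is 100 × (after − before)/(untreated − before). Also count thiols in desalted protein at both times. If neither measure rises, suspect a resistant adduct. Evidence across enzymes is sparse, so check your amylase before writing the answer key.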